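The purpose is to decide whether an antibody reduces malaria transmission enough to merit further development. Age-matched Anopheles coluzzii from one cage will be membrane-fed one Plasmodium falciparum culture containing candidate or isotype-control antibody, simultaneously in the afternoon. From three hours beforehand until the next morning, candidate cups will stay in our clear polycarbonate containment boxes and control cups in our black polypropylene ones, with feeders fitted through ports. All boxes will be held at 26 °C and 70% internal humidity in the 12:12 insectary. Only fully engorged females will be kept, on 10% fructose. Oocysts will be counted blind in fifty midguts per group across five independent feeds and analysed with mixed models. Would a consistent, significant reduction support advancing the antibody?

The two groups share a cage, a culture and a feeding time, but they sit in different boxes. Clear polycarbonate admits the insectary light, while black polypropylene blocks nearly all of it. Candidate mosquitoes will therefore feed in daylight and experience a normal dusk, whereas controls will have had three hours of darkness before feeding and will remain dark until morning.

Could that change oocyst counts? Anopheles coluzzii is a night feeder, and light directly suppresses its biting, as well as setting rhythms in digestion and immunity. The boxes differ throughout feeding, fertilisation and early ookinete development, when parasite numbers pass through a severe bottleneck. Keeping only fully engorged females removes the obvious partial meals, but engorgement is judged by eye, and meals still vary in size. If females in the light take somewhat less blood, they ingest fewer gametocytes, which would mimic an antibody effect. Different feeding rates could also select different subsets of females. I cannot be sure of the size or direction of the net effect.

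Black walls might absorb more heat, but with the boxes held at 26 °C and matched internal humidity, I see little room for that to matter. Chemicals leaching from the plastics also seem unlikely to contribute, because the insects are in cups and the exposure lasts less than a day.

Five feeds and mixed models deal with variation between feeds, and blinding deals with counting bias. However, the lighting difference follows the antibody every time. Replication would make any lighting effect more consistent and more significant, and no model could separate the two.

As designed, then, a reduction would not be enough for me to advance the antibody. I am certain that treatment and box type are confounded, and think the risk of meaningful bias is real. I would house both groups in the same type of box, preferably black, for the whole period. A substantial, consistent reduction under those conditions would support further development.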